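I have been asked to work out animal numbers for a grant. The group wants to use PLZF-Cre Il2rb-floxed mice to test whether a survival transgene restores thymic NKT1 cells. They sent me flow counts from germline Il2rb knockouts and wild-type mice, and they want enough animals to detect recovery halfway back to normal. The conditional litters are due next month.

I probably have no deficit to rescue. PLZF-Cre excises Il2rb late and incompletely, and CD122 lingers afterwards, so I expect near-normal NKT1 counts. Borrowing the germline effect size would make my calculation meaningless.

I will request a pilot that scores excision and CD122 intensity at stages 0 to 3, expressing retained protein as (deleted − background) / (stage-matched control − background). Unless most cells lose CD122 before they depend on it, I will recommend attempting the rescue in young germline knockouts and calculate animal numbers for that design.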